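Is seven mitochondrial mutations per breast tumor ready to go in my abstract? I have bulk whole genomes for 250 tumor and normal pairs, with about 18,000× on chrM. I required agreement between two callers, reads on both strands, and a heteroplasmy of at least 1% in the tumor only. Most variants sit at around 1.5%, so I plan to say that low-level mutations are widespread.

Seven could be a severalfold overcount, because systematic errors can pass all those filters at any depth. Plot substitution spectra by strand for your 1–2%, 2–3% and 3–5% calls, and compare each with the calls above 5%. Extra T>G changes or weaker strand bias suggest artifacts. Report the count above 5% unless every bin you add resembles that higher set, since workflows differ. Describe abnormal bins as unresolved. They may contain real mutations, but calling those widespread would require validating a subset in independent, error-corrected libraries.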